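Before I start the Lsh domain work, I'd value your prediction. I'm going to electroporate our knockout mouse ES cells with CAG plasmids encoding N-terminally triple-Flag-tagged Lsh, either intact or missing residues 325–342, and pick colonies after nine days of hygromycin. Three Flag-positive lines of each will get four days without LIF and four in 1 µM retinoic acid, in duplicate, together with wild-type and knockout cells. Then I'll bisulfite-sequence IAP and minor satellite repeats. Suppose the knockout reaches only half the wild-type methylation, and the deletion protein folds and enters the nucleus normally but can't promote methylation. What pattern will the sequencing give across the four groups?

What bisulfite sequencing registers is cytosine protected from conversion, averaged here over many repeat copies. Incomplete conversion or hydroxymethylcytosine could also read as methylation, but either would need to contribute tens of percentage points, selectively in some groups, to mimic rescue. Conversion failure is usually around a percent or two and shows at non-CpG sites, while hydroxymethylcytosine is a small minority of the modified bases. Neither should obscure a twofold gap.

If the introduced protein did nothing at all, what would I see? The cells would still have their DNA methyltransferases, so I'd get the knockout's residual methylation. An inactive protein might interfere with normal Lsh, but these cells have none. To push methylation lower it would have to obstruct Lsh-independent methylation, and nothing given suggests that.

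I also wonder about expression, since separate integrants will make different amounts of Lsh. For the deletion, that hardly matters under your premise, because more or less of an inactive protein still gives no rescue. For the intact protein, all three lines would have to express too little to work for the pattern to disappear. With a strong CAG promoter and Flag-positive clones, that is unlikely. An Lsh blot beside wild type would help explain a weakly rescuing clone, but I expect abundance to add only scatter. The protein is also present throughout differentiation, when Lsh helps establish repeat methylation, so it has the opportunity to act.

I predict two levels at both IAP and minor satellite repeats. Wild-type cells and the intact-Lsh lines will be high, with rescue at or somewhat below wild type, while the knockout and the 325–342 deletion lines will sit together at about half that. If wild type were 80% methylated, for illustration, I'd expect roughly 70–80% with intact Lsh and about 40% in both other groups.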